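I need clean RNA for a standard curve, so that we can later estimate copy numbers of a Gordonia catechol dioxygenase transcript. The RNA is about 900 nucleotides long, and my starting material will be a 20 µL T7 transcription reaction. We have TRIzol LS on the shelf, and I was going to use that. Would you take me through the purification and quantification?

A quick absorbance reading of the crude reaction would overstate your standard's concentration, because unused nucleotides and template DNA also absorb at 260 nm. You do need to purify it, and TRIzol LS is suitable.

That reagent becomes a concern when RNA must be recovered from Gordonia or Rhodococcus cells. Even after lysozyme, it fails with a strain from this group, and possibly others, while steel beads fail most of the time. For cell pellets I would use an hour in 40 mg/mL lysozyme at 37 °C, followed by an RNA Solo column. Your transcript is made in a T7 reaction, so it is already in solution with no envelope to open.

1. Add RNase-free DNase I and incubate for 15 min at 37 °C to digest the template.
2. Bring the volume to 250 µL with RNase-free water. In a fume hood, add 750 µL of TRIzol LS, mix and wait 5 min.
3. Add 200 µL of chloroform, shake and leave for 3 min. Spin at 12,000 × g for 15 min at 4 °C.
4. Move the upper phase to a fresh tube and add 500 µL of isopropanol. After 10 min, spin at 12,000 × g for 10 min in the cold.
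5. Wash the pellet with 1 mL of 75% ethanol and spin at 7,500 × g for 5 min.
6. Remove the ethanol, air-dry briefly and dissolve in 30 µL of RNase-free water.
7. Confirm the size on a denaturing gel, and check for residual template by qPCR without reverse transcription.
8. Quantify with an RNA-selective fluorescent dye, since some nucleotides can carry through precipitation. Calculate copies as grams of RNA × 6.022 × 10²³ ÷ (length in nucleotides × 340).

Use the TRIzol LS you have, and freeze the standard in single-use aliquots at −80 °C.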